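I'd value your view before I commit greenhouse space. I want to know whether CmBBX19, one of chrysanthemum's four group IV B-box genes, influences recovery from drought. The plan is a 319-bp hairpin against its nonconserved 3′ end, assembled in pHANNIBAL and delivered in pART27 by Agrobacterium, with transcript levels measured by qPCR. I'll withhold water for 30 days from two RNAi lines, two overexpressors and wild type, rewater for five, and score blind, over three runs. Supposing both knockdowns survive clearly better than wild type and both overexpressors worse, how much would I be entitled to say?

The obvious reading is that CmBBX19 holds back recovery from drought, since less of it helps and more of it hurts. What could undo that is the hairpin also silencing one of the other three group IV genes, so that the knockdown phenotype really belongs to a relative. Two lines wouldn't protect you there, because they carry the same hairpin.

For that to happen, though, your fragment would need stretches of roughly 21 nucleotides closely matching a relative, and choosing the nonconserved 3′ end makes that unlikely. The overexpressors also contain no hairpin, so cross-silencing can't explain their poorer survival. You would need an off-target effect that happened to mirror a separate overexpression artefact. Two lines in each direction make insertion effects similarly implausible.

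So the first reading holds. With qPCR showing the expected changes and the pattern repeating over three blind runs, you can say that CmBBX19 negatively regulates drought tolerance in chrysanthemum, measured as survival after rewatering, with the mechanism still open. I'd commit the space.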